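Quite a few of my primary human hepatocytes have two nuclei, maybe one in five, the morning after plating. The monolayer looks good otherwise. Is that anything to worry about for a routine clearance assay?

No, that's normal. Binucleate hepatocytes are a feature of healthy adult human liver, and one in five is well within the usual range. The proportion varies with the donor and their age. They arise mainly when a cell divides its nucleus without completing cytokinesis, so yours almost certainly came out of the liver that way. They are metabolically competent, and you don't need to correct for them.

The one place they matter is cell counting. If you normalise by counting Hoechst or DAPI stained nuclei, 20% binucleation will make you overestimate cell number by about 20% and underestimate clearance per million cells by about 17%. Count closely paired nuclei as one cell, or normalise to protein.

Better guides to a usable culture are good confluence, polygonal cells with distinct borders and few floaters after the medium change. Since your monolayer looks good, go ahead on your usual schedule, ideally today, because P450 activity declines with time in a conventional monolayer. Your usual control substrates, such as midazolam for CYP3A, will confirm that the lot is performing.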